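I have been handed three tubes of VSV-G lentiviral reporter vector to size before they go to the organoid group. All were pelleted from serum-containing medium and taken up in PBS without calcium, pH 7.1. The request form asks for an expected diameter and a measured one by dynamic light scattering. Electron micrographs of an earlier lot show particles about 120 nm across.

Writing 120 nm would assume the virions stay apart. With most serum protein gone, they can cluster even in this buffer, so I'll predict roughly 400-500 nm plus some singles. That range is provisional for our preparation. I'll add 10% serum at several vector dilutions, below pH 7.4, and watch whether the large peak fades relative to the small one as serum per virion rises. Serum scatters too, so I need matching blanks and a 0.2 µm filtration of spare aliquots. Dispersed vector should keep its signal, while clusters should be caught.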